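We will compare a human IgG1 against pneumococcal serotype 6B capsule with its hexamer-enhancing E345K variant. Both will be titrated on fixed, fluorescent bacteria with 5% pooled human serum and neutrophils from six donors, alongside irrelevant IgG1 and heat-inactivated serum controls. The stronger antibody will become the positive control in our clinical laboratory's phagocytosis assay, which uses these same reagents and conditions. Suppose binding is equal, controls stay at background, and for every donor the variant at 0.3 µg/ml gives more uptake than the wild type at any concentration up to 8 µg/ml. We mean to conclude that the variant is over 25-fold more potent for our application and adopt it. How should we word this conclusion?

A phagocytosis comparison predicts later performance when the bacteria, complement and cells resemble those in the intended use. That matters for a hexamer-enhancing variant, because its advantage depends on antigen density and available complement. Fixation or 5% serum might make it look better than it would against live bacteria in a patient. Here, however, the intended use is an assay with these very reagents and conditions, so the result carries over directly.

Next, consider whether something else could produce the signal. Pooled serum often contains pneumococcal antibodies, but the irrelevant IgG1 control would reveal uptake caused by them, and it stays at background. That also argues against the serum activating enough complement unaided. Equal binding makes a large concentration error unlikely. Neutrophils differ between people, including in their Fc receptors, but the advantage holds within each of six donors. Fluorescence can include bacteria stuck to the cell surface, yet the control is being chosen for the same readout that the clinical assay uses.

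That leaves the arithmetic. Dividing 8 by 0.3 gives about 27. Since the variant beats every wild-type concentration tested, the comparison does not depend on picking a point where too much antibody has depressed uptake. The wild type might eventually catch up above 8 µg/ml, or it might plateau lower and never do so. In either case, it needs more than 25 times as much antibody to match that response, if it can at all. Your figure is thus a lower bound at that level of uptake, and it needs no fitted EC50.

Adopt the variant; given these results, I would be confident in that choice. Write: "Under our assay conditions, E345K was over 25-fold more potent than wild type, in that 0.3 µg/ml gave greater uptake than any wild-type concentration tested, up to 8 µg/ml, in all six donors."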